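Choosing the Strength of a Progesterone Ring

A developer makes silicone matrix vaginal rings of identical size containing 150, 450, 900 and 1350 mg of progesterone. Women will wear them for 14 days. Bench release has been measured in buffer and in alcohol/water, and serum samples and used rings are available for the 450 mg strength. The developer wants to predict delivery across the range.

A quick square-root calculation promises about 70% more delivery from 1350 mg than from 450 mg, when the real gain may be almost nothing. Scaling by alcohol/water release can mislead just as badly. Both assume matrix control, yet progesterone can apparently saturate the vagina's 0.5–0.75 mL of fluid despite ongoing absorption. Removal of dissolved drug then sets the pace.

Begin by looking for this ceiling. Overlay the buffer curves and assay the used rings. If the curves overlap, and the rings retain most of their drug while releasing far less than in sink medium, provisionally assign higher loadings the same released mass. Verify this with a second worn loading, because a vessel may saturate when the body does not. Then collect wear data at every strength and proceed as follows.

1. Fit each sink profile to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where P0 is the burst, A is the fast pool and B = loading − P0 − A. Include samples from the first eight hours.
2. With the amounts fixed, replace α and β by α/(1 + γ) and β/(1 + γ). Find the γ at which day-14 release equals loading minus mean residue.
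3. Repeat for each strength. This matters most, since no common factor can reproduce a ceiling. Fit γ against loading, for example with a quadratic, and never extrapolate.
4. Use the slowed rate as input to a population pharmacokinetic model, giving burst and sustained release separate absorption rates and γ log-normal variability. Fit serum concentrations together with individual released amounts.
5. Leave out a middle strength, refit and predict it, aiming for errors within 10% in area under the curve and peak concentration.

Experience is confined to one product, saturation has not been measured directly, and peaks may miss the target. Establish the ceiling afresh for other drugs, polymers or dimensions. Loading still matters near depletion, and sink testing remains useful for discriminating batches.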